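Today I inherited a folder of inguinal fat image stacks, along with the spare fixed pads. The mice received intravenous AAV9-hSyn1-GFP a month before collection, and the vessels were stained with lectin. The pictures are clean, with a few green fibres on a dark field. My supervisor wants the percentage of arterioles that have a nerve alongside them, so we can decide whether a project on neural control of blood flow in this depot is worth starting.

In inguinal fat, systemic AAV9-hSyn1 can label just a small, unrepresentative set of axons, leaving out those positive for tyrosine hydroxylase (TH) or CGRP. Those are the fibres I need around arterioles. If I score these stacks, I could call innervated vessels bare and sink a sound project.

Doesn't the synapsin in most of these nerves guarantee expression? No, because the promoter fragment need not behave like the native gene. Anti-GFP won't recover the missing fibres either.

Not every lab sees the same thing, so I should check ours. I'll stain the spare pads for GFP, TH and CGRP and work out how much of each class is green, especially along vessels. If coverage is poor, my percentage must come from the antibody channels.

For new animals I'll request AAV9-EF1α-GFP, 1e12 vector genomes retro-orbitally, with a four-week wait and the same coverage check. It should reach both classes with fewer glowing adipocytes than CAG. If we later want only sensory fibres, I'll keep EF1α and use a Cre-dependent construct in Nav1.8-Cre mice.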